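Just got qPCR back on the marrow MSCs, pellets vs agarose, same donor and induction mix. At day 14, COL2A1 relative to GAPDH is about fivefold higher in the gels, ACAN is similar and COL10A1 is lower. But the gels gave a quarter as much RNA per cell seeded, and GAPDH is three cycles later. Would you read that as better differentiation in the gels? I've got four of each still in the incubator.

Not yet. The gels may well have the better phenotype, but I'd first make sure the fivefold isn't coming from GAPDH. Three cycles is about eightfold, so your numbers imply that the raw COL2A1 Ct is roughly the same, or slightly later, in the gels.

The quickest check is how much RNA went into each reverse transcription. If you loaded equal volumes, a quarter of the yield explains two of those three cycles, and the ratio is probably reasonable. If you loaded equal mass, GAPDH should have been close, and the shift needs explaining.

My first suspect is the extraction, since agarose traps RNA and carryover can inflate absorbance readings and inhibit the enzymes. Requantify with a fluorescent dye, then reverse transcribe neat and fivefold diluted RNA. They should run about 2.3 cycles apart, and a smaller gap means inhibition, which a column cleanup usually fixes. Next is a real difference in GAPDH, which rises with hypoxia and could be higher in dense pellets. Run RPL13A and TBP on your existing cDNA and see whether the advantage survives.

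The gels may also have lost cells, leaving a smaller but more chondrogenic population, so run live/dead on a slice of one today. If your MSCs were expanded without serum, a serum-free ITS mix that suits pellets can fail to keep them alive in agarose. If that fits and the slice is red throughout, run the next gels with and without 5% of your defined expansion medium throughout induction. That dose is a starting point for SPE-IV and may not carry over to other media, so check both survival and differentiation.

If viability is good, I'd take the remaining samples to day 21. Halve three of each, using one half for papain digestion, DMMB and PicoGreen, with a blank gel as a control, and the other for safranin O and collagen II and X staining. Take a thin slice from each gel for live/dead first. Use the fourth for RNA, pulverizing it frozen, extracting in TRIzol and finishing on a column, with pellet and gel treated alike.

If the gels are viable and COL2A1 stays higher and COL10A1 lower against the new references, with stronger collagen II staining and at least comparable GAG per DNA, I'd call it better differentiation for this donor.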